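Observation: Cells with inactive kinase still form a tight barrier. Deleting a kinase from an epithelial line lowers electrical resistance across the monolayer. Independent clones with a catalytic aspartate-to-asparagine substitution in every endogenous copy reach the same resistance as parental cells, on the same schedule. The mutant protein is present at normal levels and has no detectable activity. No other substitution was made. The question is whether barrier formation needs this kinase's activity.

Conclude that catalysis is dispensable for barrier formation under these conditions.

A lone inactive mutant causes trouble when it fails to support a function. The substitution may have disturbed nucleotide binding and conformation along with catalysis, leaving two explanations for the failure. In PKCα, for example, D463N has over 1,000-fold lower ATP affinity and departs from wild-type behavior, whereas the equally inactive D463H retains or amplifies it. Evidence from different labs is mixed, so anyone facing a failed rescue should check by comparing substitutions and measuring ATP binding.

Here the mutant supports the barrier fully, so whatever the protein contributes has survived the substitution. It also does so at endogenous levels without exceeding parental resistance, which gives no reason to suspect an overactive allele bypassing the normal requirement. A second substitution and nucleotide titrations are unnecessary for this conclusion.

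Go ahead with the usual analysis. Plot resistance for parental, knockout and edited clones across independent experiments, show the expression and activity controls, and limit the claim to this function in this line.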